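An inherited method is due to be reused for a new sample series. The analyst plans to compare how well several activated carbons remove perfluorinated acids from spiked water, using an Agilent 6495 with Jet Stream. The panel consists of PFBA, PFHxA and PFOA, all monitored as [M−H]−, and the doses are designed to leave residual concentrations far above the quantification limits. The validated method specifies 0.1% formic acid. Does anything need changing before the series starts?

Check the analytes and their polarity before altering the method. The additive becomes a major concern when sartans are measured as [M+H]+. On at least one 6495 with this source, most of those drugs give only about a tenth as much signal in 0.1% formic acid as in 1 mM ammonium fluoride, which makes fluoride the starting choice for them.

This panel contains only perfluorinated acids in negative mode. Their responses differ by roughly 20–40% between the two additives, and fluoride is not always the better one. With concentrations far above the quantification limits, a difference of that size will not determine whether a sample can be measured. Standards and samples also share the same eluent, so calibration accounts for its effect on response. Switching would add revalidation work without helping to rank the carbons.

Prepare the usual calibrators, blanks, labeled internal standards and carbon-free controls. Keep the 0.1% formic acid and run the series as validated.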